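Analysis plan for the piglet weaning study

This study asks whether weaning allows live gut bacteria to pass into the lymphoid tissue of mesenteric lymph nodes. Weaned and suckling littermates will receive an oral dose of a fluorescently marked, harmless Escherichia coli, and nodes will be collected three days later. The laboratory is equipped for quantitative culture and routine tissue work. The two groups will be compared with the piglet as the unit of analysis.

Translocation is conventionally scored from colonies in node homogenates, which also counts organisms that stopped at the capsule or in adjoining mesenteric lymphatics. In mice, these can contribute hundreds to a thousand colonies. Support for that estimate is slight, so we will measure the peripheral share in piglets directly.

Matched nodes from each animal will go to plating or to frozen sectioning with mesentery retained. Pilot colony counts will set the number of sections, using expected sightings = bacterial load × fraction imaged. Sections from several depths will be stained with DAPI and pig-validated B-cell and T-cell markers, then scanned in their entirety. Because pig nodes have an inverted architecture, staining will define the zones. Piglets given unmarked bacteria will provide background controls.

Intact bacteria will be enumerated in adjoining tissue, capsule and sinuses, B-cell zones and T-cell zones. The primary outcomes will be these counts and the fraction within lymphocyte zones, presented with colony yields.

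Live entry at day three will require both growth and bacteria in those zones. Higher colony yields alone will not be interpreted as greater entry.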